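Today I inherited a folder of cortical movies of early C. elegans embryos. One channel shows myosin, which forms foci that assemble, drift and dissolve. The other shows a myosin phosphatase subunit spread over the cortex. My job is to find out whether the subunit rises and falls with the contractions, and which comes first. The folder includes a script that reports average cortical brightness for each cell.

What would that script see if the subunit simply moved sideways into a focus? It would see almost nothing, since the protein never leaves the area being averaged. The phosphatase redistributes like this in fly follicle cells. I don't know that it does in worms, so I need a local trace alongside the script's output.

I'll define a small box from myosin alone, inside a focus's half-maximum contour and away from cell edges. For a stationary patch I would fix it using the time-averaged image. These foci travel, so my box must follow the focus. I won't reselect the brightest pixels in each frame, which could manufacture a correlation.

For both box and cell, I'll bleach-correct the two channels, divide by their means, and find the τ maximizing corr[myosin(t), subunit(t + τ)]. Positive values put the subunit second.

If only the box pulses, I'll suspect redistribution and look for dimming around it. If the cell mean pulses too, I'll suspect net recruitment. Either way, I want an inert fluorophore control for contraction and focus artifacts.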